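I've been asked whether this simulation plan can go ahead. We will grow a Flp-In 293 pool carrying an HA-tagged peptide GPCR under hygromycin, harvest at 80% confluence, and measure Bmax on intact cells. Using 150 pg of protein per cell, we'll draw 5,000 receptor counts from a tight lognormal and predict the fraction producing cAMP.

Where does "tight" come from? We measure only a centre, and infer the width from how the population was made. Yet populations with identical means can be uniform or sharply divided. If ours includes resistant cells without receptor, I'll predict too many responders, each with too little receptor.

I can't infer clone-like expression from one FRT site and hygromycin survival. For some receptors these pools stretch from undetectable to very high, and the reason isn't known. The plan needs alternatives until we have a histogram.

I'll fix the mean at M = 0.602 × Bmax × 150, with Bmax in fmol/mg. Beside the narrow case, I'll try negative fractions f of 0, 0.25 and 0.5, giving expressers a mean of M/(1 − f) and trial CVs of 0.35 to 1.5. If the conclusion moves, I'll require anti-HA flow cytometry against parental cells before signing off.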